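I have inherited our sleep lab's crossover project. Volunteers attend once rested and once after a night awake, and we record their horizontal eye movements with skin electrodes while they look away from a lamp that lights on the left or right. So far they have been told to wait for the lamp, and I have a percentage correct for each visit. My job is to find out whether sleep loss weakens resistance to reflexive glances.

I should make fixation offset the go signal, light the lamp an unpredictable 0–350 ms later, impose a deadline near 450 ms from offset, and keep fast guesses. Then I can compare visits by plotting accuracy against saccade onset minus lamp onset. One percentage blends capture, lapses and speed, and tiredness could change any of them. The dip below chance, expected near 100 ms, measures capture, and the 75% crossing measures recovery. Only each condition's plateau measures lapses. Labs report mixed results, so I will pilot where my dip and plateau fall.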